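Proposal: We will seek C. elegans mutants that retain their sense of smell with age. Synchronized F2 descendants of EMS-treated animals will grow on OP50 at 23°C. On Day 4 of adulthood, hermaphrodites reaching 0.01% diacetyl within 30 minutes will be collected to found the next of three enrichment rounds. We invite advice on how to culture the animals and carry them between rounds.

Review: The individuals that pass this test must also become parents, yet they are chosen when reproduction is nearly over. Any such scheme applies a second, unintended selection, because a winner counts only if it can still breed. Here the hermaphrodites will have largely spent their own sperm, so a real mutant could reach the odor and leave nothing behind. The screen would then suggest that such mutants are rarer than they are.

Young males supply the missing sperm. A further aid could not be guessed from first principles: brief exposure to FUdR, normally used to stop eggs hatching, can give more offspring from aged, mated hermaphrodites than mating alone. The evidence is limited and the reason unknown.

I recommend 25 µM FUdR from 48 to 72 hours after egg preparation, followed by washing onto seeded, drug-free plates. First compare pulsed and untreated wild type, with and without males, and use their viable offspring counts to decide how many animals to collect. In every round, give the pulse, select at 144 hours without sodium azide, and mate the pooled winners with unmutagenized Day 1 males.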